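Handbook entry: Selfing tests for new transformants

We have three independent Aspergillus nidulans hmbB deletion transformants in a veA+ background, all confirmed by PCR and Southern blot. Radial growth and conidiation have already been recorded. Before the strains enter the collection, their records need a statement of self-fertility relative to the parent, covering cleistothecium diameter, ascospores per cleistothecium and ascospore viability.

1. **Pour 40–45 mL of agar per 9 cm dish for mutants and parent.** These mutants need deep, unsealed plates to form any normal-sized cleistothecia. Use complete medium, where this is known to work, and add minimal medium if possible.

2. **Inoculate so that colonies keep free edges.** The large bodies form there. Use the veA+ parent, since veA affects timing.

3. **Leave the lids unsealed throughout.** Incubate at 37 °C in complete darkness, outside airtight boxes. Stronger oxygen restriction does not always improve selfing, and customary taping can understate this mutant's diameter more than twofold and its yield several hundredfold.

4. **Add taped and ordinary-depth unsealed plates.** Expect tiny, nearly barren mutant bodies on both. The parent fruits regardless, so it cannot warn you of unsuitable conditions.

5. **Reserve separate plates for two, four and six weeks, watching for drying.** Yield rises from roughly 1,000 to 10,000 to 100,000 spores per body, while viability falls from about 1% to below 0.1% to essentially nothing. Four weeks is a workable compromise.

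6. **Score the perimeter separately.** Record how common large and miniature bodies are, because an overall average hides the few large ones.

7. **Clean, measure and individually crush at least ten bodies.** Count spores microscopically, since defective bodies contain misleading reddish granules.

8. **Plate at least 100,000 mutant spores, pooling if needed.** Few will grow. Percentage viability is 100 × colonies / ascospores plated.

9. **Check the parent.** Expect diameters around 180–300 µm, 100,000 to a million spores each, and roughly 30% viability.

10. **Record agar volume, closure, age and sampling position.** Each changes the result.

The evidence is limited, and the need for intermediate oxygen restriction is inferred. Use step 4 to check the effect in our dishes. Other mutants need all three conditions tested, as hmbA deletions require sealing for normally distributed cleistothecia and still remain nearly barren.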